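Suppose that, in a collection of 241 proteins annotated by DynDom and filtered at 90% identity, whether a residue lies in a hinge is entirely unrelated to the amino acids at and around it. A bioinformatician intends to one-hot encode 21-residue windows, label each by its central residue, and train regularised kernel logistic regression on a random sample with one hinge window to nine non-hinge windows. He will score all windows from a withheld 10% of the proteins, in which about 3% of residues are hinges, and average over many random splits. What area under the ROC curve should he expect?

AUROC responds only to ranking: it is the probability that a randomly chosen hinge window outscores a randomly chosen non-hinge window. If sequence carries no information about the label, both kinds of withheld window have the same score distribution, whatever noise the model has fitted.

You might wonder about training on 10% hinges and testing on 3%. That mainly shifts the intercept, making predicted probabilities too high, and adding a constant to every logit changes no ranks. Subsampling can also change the fitted weights, but no weighting can separate classes whose inputs are identically distributed. Calibration and threshold choice are affected, while expected AUROC is not.

Could something else supply a signal? A 90% identity filter leaves homologues on both sides of the split, but recognising a relative helps only if similar windows tend to share hinge labels, which your supposition excludes. With real proteins, that would need attention. Padding at chain ends could also reveal position if hinges avoid the termini. However, only 20 windows in a 300-residue chain would be padded, so the gain would be roughly 0.03 at most, and it would vanish if only complete windows were used. Withholding whole proteins already prevents overlapping windows from the same chain from leaking across the split.

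He should expect an AUROC of about 0.5. Individual splits, with around 24 test proteins each, will scatter on either side, and their average should settle close to chance. The 1:9 training ratio does not change that.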